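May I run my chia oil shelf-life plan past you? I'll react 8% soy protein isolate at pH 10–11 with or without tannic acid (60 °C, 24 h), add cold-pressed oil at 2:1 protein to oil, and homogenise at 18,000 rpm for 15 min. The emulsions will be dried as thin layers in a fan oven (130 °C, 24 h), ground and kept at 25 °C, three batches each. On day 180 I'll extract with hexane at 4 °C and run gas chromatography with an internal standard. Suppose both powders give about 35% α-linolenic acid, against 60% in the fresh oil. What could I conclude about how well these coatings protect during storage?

The difficulty is that your comparison with fresh oil spans both manufacture and storage. Homogenising for 15 minutes at alkaline pH introduces air and heat and may hydrolyse a little oil, but is unlikely to remove much α-linolenic acid. The oven is far harsher. Once the thin layers dry, highly unsaturated oil will sit near 130 °C in moving air for many hours, conditions under which chia oil's resistance to oxidation is exhausted quickly. Falling from 60% to 35% means losing roughly two-thirds of the α-linolenic acid if the other fatty acids are unchanged, and that bake could plausibly do all of it. It could also consume the tannic acid's antioxidant capacity, erasing any advantage before storage begins.

Cold hexane adds a second problem, because it mainly recovers surface oil from an intact protein matrix. You would be sampling the least protected fraction, and an internal standard cannot correct for oil that was never released.

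You could therefore conclude only that the extractable oil was degraded at some stage. You couldn't say that the coatings protect poorly during storage or that they are equivalent, and I would expect much of the loss to be present on day zero. Freeze-dry the emulsions, or spray-dry them with a short residence time, and analyse each powder immediately and at intervals alongside unencapsulated oil. Measure surface and total oil separately, disrupting the matrix for the latter, and report α-linolenic acid per gram of powder against its own day-zero value, together with peroxide and anisidine values.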